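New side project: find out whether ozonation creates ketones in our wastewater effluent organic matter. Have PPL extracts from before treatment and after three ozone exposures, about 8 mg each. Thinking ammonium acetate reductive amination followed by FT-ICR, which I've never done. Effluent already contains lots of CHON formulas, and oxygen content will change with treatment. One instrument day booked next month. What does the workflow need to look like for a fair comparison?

Use 15N-labeled ammonium acetate and process all four extracts together at equal carbon loading. The label separates new products from native CHON, which ordinary ammonium acetate cannot do reliably. Each amination adds 2.0287 Da with 15N, versus 1.0316 Da with 14N. Aldehydes react too, and ozone makes plenty, so report the result as reactive carbonyls.

As a starting point, dissolve about 0.5 mg of dried extract in 1 mL of dry methanol with 10 equivalents of ammonium acetate and 2 of fresh sodium cyanoborohydride relative to that extract's oxygen (mmol O = mg × oxygen mass fraction / 16). At 40% oxygen, that is 125 mM and 25 mM. Hold at an apparent pH of 6 to 7 and 25 °C for 48 hours. For each extract, run three 15N reactions, one 14N reaction, a control without reductant and one without either reagent. That uses 3 mg each. Add process blanks, and spike a model keto acid to check that conversion is comparable across exposures.

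Evaporate, redissolve in water, acidify to pH 2 and desalt on 100 mg PPL cartridges. Work in a hood, because acidification can release HCN. Polar amines can break through, especially from ozonated material, so check recovery with an amine standard and keep the flow-through. Pilot the untreated and highest exposure extracts now on any high-resolution instrument, switching to mixed-mode cation exchange if losses are large. Excess reagent can lower labeling, and the optimum for effluent may differ, so pilot 0.2, 1 and 5 times the starting dose (1.5 mg per extract). Use the equivalents that label both best for all four.

On the day, inject in random order at matched carbon concentration with fixed settings, and repeat a pooled QC every six to eight samples. Prioritize negative mode, adding positive if time permits. Allow 15N in formula assignment, and accept products that are absent from controls and have a partner 0.9970 Da lower in the 14N reaction.

Compare labeled intensity share and formula counts at a common detection threshold, both overall and within precursor O/C bins, since oxygen content affects ionization. Report PPL carbon recovery too, as it usually falls with ozonation. A rise with exposure beyond replicate scatter supports carbonyl formation. To claim ketones specifically, follow up with PFBHA derivatization against standards, which also catches small carbonyls in unextracted water.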